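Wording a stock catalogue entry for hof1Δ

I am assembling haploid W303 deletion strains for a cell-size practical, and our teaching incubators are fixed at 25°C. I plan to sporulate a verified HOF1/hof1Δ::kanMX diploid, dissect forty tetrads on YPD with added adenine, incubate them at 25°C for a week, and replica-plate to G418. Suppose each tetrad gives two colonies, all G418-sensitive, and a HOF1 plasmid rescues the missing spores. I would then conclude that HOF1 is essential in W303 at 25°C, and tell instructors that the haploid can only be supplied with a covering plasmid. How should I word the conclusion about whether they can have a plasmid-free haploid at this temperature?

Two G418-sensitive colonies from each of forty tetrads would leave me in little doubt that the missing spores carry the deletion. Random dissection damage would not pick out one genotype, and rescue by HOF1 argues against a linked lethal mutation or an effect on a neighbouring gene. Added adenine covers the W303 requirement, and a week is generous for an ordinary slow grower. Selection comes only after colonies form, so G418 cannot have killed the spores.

What if an instructor put the same spores on a different medium? I would have no result to offer, because every mutant I scored sat on YPD. Calling the gene essential at 25°C would claim that no ordinary plate supports it, and synthetic medium is the obvious one I have left untried.

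I might expect a sick strain to fare worse there, and no argument from cytokinesis would reliably tell me otherwise. Only growing this mutant reveals the reverse. In W303, most hof1Δ spores do grow on synthetic glucose medium at 25°C, though more slowly than their sisters, while rich medium remains harmful even after colonies are established. The cause is unexplained and the evidence limited, but one dissection plate would show whether my diploid behaves this way.

I will write: “The deletion is lethal to W303 spores on YPD at 25°C. A plasmid-free haploid should be available at 25°C if dissected and propagated on fully supplemented synthetic glucose medium; avoid YPD.” I will recover the stock that way and verify the deletion before releasing the entry.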